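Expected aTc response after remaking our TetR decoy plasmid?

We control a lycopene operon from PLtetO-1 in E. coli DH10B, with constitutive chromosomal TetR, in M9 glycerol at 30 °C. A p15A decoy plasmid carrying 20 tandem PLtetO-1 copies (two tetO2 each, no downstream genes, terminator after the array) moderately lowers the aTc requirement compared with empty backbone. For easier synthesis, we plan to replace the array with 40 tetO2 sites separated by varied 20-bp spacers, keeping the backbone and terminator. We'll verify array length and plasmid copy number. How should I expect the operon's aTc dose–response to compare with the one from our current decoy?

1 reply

Both arrays carry 40 operators, so on paper their capacity is equal. Repeat loss or a change in plasmid abundance could upset that, but DH10B is recA deficient, varied spacers should improve stability, and you are checking both length and copy number. Nor should the cells compensate for sequestration by making more TetR, since its expression is constitutive.

Spacing deserves a look because the operators in PLtetO-1 sit closer together than yours will. However, TetR can already occupy both, and it does not rely on strong cooperativity between neighbouring dimers. Twenty-base spacers should leave every site accessible, so I see little reason for geometry to weaken the decoy.

The larger difference appears once induction gets under way. Your present array consists of twenty strong promoters, which fire whether or not a gene follows them. As aTc removes some TetR, RNA polymerase competes for the vacated DNA, and elongating polymerases run through downstream operators, where they can dislodge more repressor. The terminator only stops them after they have crossed the array. Your current decoy therefore probably loses holding power over the very dose range in which the lycopene operon turns on, returning active TetR to the pool. Bare operators lack the complete promoter and should keep holding repressor further into that range.

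How much this matters depends on TetR abundance. A p15A plasmid supplies several hundred sites per cell, and the moderate shift you already see suggests that this is a meaningful share of the repressor. Better retention should thus be visible, although it would matter less without aTc, when both arrays are largely occupied and silent.

I would expect the new decoy to shift the response toward lower aTc than the current one, with a similar maximum and possibly some extra leak. I am fairly confident of the direction and much less sure of the size. Run one side-by-side titration, including zero and several low doses, before reusing your old working concentration.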